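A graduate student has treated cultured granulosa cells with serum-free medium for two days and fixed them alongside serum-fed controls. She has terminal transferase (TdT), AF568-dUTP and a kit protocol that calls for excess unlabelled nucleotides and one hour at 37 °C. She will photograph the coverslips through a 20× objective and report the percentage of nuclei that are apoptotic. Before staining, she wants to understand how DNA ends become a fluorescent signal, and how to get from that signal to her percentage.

Begin with one free 3′ end. TdT extends it with nucleotides drawn from the mixture. In a simple model, the chance that an addition carries dye is

p = rD / (rD + U),

where D and U are the dye and natural nucleotide concentrations, and r is the enzyme's relative efficiency with the dye nucleotide. For bulky dyes, r appears to be small, although this is inferred.

A tail of n additions then contains at least one dye with probability

q = 1 − (1 − p)^n.

Excess natural nucleotides lower p, and a short incubation lowers n, so some tails stay dark. This matters when individual breaks are counted by localization microscopy, because only Nq of N ends can be seen. That task calls for 50 µM dye-dUTP against 10 µM dNTPs for about 12 hours.

Now sum over a nucleus. Its expected brightness above background is proportional to Nnp. The student is classifying whole nuclei, and apoptotic fragmentation makes N enormous. Even with many dark tails, an apoptotic nucleus is much brighter than a healthy one. Missing an end does not mean missing a cell, so the ordinary protocol is right for her.

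1. Permeabilize the fixed cells as the kit directs, and include a DNase-treated positive control and a control without TdT.
2. Apply the standard mixture for one hour at 37 °C in a dark, humid chamber.
3. Wash, counterstain the DNA and photograph randomly chosen fields at one exposure.
4. Outline the nuclei from the counterstain. Set a single intensity threshold that separates the two controls and lies above the faint signal of healthy nuclei.
5. Calculate 100 × positive nuclei / all nuclei for each culture, checking that the positives look apoptotic.

She can then compare starved and fed cells across independent cultures.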